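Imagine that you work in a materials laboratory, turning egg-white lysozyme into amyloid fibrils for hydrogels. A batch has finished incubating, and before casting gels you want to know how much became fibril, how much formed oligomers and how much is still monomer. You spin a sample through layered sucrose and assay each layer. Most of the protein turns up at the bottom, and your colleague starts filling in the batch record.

Before that number goes down as fibril yield, ask what else could sink so far. With synuclein, dense oligomers can join fibrils in 50% sucrose, although they stay in the supernatant after a short spin in ordinary buffer. That knowledge comes mostly from a single variant, so for lysozyme you must test it.

Take unsonicated, resuspended material and give it 30 minutes at 100,000g with no sucrose. Call the fraction of protein remaining in solution s. Your fibril yield is 1 − s.

Is the rest monomer? You don't know yet. Transfer that supernatant promptly to a 10–50% step gradient, spin for 4 hours at 113,000g, and measure the amount in every layer, checking recovery. If a share m runs with fresh lysozyme, monomer is s times m. Oligomer is s times (1 − m), and that includes whatever reaches the bottom now.

Run the whole batch and known fibrils alongside, and confirm that the first spin clears those fibrils. Finally, use electron microscopy to see that your pellet is fibrillar and your supernatant's deepest layer is not.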